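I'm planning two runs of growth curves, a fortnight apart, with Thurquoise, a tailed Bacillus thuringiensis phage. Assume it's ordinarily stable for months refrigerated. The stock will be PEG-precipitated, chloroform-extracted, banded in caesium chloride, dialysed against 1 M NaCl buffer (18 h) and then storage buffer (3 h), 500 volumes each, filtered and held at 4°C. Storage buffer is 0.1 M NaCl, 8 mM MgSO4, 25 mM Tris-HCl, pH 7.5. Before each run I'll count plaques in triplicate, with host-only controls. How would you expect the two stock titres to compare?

The caesium chloride step catches my eye, because the phage comes off the gradient in roughly 4 M salt, and some of that will follow it into the fridge. Could the remainder wear down the titre over a fortnight? There would have to be a fair amount left, and the phage would have to be unusually sensitive to it.

Your first dialysis is long enough to approach equilibrium, so 500 volumes brings the caesium to roughly 8 mM. The second could take it to a few tens of micromolar. Three hours may not get it all the way there, but even a tenfold drop leaves less than 1 mM, alongside 100 mM sodium. At that level caesium is just a minor monovalent salt, and these particles will already have survived hours in thousands of times as much. The real hazard in removing it is osmotic shock, which your 1 M NaCl step softens, and any loss there would come before both counts. After that, the phage sits cold at pH 7.5 with magnesium to stabilise it.

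So I'd expect the two titres to be essentially the same, within ordinary plaque assay scatter. With around 100 plaques per plate, counting and dilution error can easily separate the means by roughly 10–30%, in either direction. Go ahead with the preparation as written, and use each fresh count to set the multiplicity of infection for that run.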